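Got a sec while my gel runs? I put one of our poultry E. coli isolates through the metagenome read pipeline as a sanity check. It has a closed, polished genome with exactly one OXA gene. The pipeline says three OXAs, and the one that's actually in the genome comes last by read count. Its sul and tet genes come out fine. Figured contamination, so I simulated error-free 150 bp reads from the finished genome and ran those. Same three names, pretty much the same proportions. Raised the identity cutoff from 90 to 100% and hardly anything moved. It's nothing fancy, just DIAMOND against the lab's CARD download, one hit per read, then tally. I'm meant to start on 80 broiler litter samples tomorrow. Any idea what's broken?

It's almost certainly the one-hit-per-read step. A 150 bp read covers only 50 amino acids, and related OXAs are identical over most such windows. Your two extra names may even be partial copies of your gene: in CARD v3.1.4, OXA-33 and OXA-140 are shortened duplicates of OXA-4. DIAMOND breaks the ties consistently, so the same entries keep winning, and your real allele only gets reads spanning a distinguishing residue or an end the others lack. The wrong hits are perfect matches too, which is why 100% changed nothing. Your sul and tet genes have fewer near-identical entries, and your simulation rules out contamination and sequencing error.

To confirm, rerun the simulated reads with -k 0 to report all targets. The real OXA should share the top bit score on nearly every misassigned read. If it scores lower, compare your gene's translation with its CARD entry, since the annotation or your download may be out of date. Also align the three references from your download, looking for shorter but otherwise identical entries.

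For tomorrow, I'd do this:

- Merge partial entries under the full-length allele that contains them, which needn't be the family's best-known member. If several contain them, keep all as candidates.
- Cluster CARD's protein homolog models with CD-HIT at 90% identity (-c 0.9 -n 5), then sum your hits by cluster. Don't lump all OXAs together, because that family includes very different enzymes.
- Keep the 90% identity cutoff, require about 25 aligned amino acids or more, and count each read pair once. Normalise for full gene length and 16S or single-copy gene abundance.
- Leave out CARD's mutation-based models, where susceptible housekeeping genes also give hits.
- Save all top-scoring hits using --top 0, so you can spot ties across clusters and merge those groups.
- Where the exact allele matters, assemble with MEGAHIT, run AMRFinderPlus, and map reads back to check for mixtures. If assembly fails, try KMA against the nucleotide references, since it resolves ties using evidence across reads.

Then rerun your isolate. You should get one OXA cluster holding the combined count of all three names. There's no need to delay the litter samples, because with the hits saved you can always redo the tally.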